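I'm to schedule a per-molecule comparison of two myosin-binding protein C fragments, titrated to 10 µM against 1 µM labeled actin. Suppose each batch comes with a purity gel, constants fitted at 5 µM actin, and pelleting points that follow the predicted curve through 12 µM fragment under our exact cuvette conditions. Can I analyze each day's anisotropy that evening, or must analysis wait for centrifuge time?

Same-day analysis would mean calculating occupancy from constants obtained at another concentration. That goes wrong when the constants stop describing binding after dilution. It can happen to just one of two related fragments, leaving it with half the assumed occupancy and half its true effect per molecule on my plot.

For that to affect me, actual binding in the cuvette would have to depart from the prediction. The accompanying points show agreement at my actin concentration, for both fragments individually, beyond my highest addition. This is precisely when extrapolation is acceptable.

I needn't book the centrifuge. Each evening I'll calculate occupancy from the supplied constants, allowing for depletion as usual, and plot that day's restriction against it.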